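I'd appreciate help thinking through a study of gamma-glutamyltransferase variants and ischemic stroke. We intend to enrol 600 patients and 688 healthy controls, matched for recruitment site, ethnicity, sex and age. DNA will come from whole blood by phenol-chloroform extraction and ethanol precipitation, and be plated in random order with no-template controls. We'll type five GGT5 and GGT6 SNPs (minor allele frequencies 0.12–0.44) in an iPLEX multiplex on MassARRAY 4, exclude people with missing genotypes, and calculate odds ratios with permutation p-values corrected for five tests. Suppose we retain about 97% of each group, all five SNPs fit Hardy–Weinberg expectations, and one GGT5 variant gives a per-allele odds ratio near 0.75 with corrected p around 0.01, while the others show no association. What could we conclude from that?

I'd first ask whether genotyping could manufacture this difference. iPLEX was built for reasonably clean genomic DNA and assumes that each assay reads one diploid locus. Ethanol-precipitated blood DNA suits it well, and residual phenol or salt tends to cause failed calls more than convincing wrong ones. At a control allele frequency of 0.30, your odds ratio implies about 0.24 in patients, so roughly one minor allele in five would have to be lost selectively in that group. Typical error rates are below 1%, and random plating spreads errors across both groups, which slightly weakens associations. Equal 97% retention also leaves little room for selective dropout.

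The single-locus assumption deserves a thought because GGT5 lies in a duplication-rich part of chromosome 22. However, primers that also amplified a related sequence would usually produce skewed clusters or excess heterozygotes, and would do so in patients and controls alike. With Hardy–Weinberg fit and good call rates, this is an unlikely explanation, and a look at the cluster plot is a proportionate check.

Residual ancestry differences could also shift allele frequencies. Five SNPs cannot exclude that, but a gap of around six percentage points would require substantial structure to survive your matching on site and ethnicity.

You could therefore conclude that this GGT5 variant is associated with ischemic stroke in your population, with about 25% lower odds per copy of the tested allele and significance that survives correction for five tests. The 95% interval would be roughly 0.63–0.90 for a mid-range allele frequency. Independent replication may well give a smaller effect, and the SNP may simply tag a nearby causal variant, so you would not have shown that GGT5 activity alters risk. The other four SNPs would show no detectable association, which leaves room for small effects or untyped variants in either gene.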